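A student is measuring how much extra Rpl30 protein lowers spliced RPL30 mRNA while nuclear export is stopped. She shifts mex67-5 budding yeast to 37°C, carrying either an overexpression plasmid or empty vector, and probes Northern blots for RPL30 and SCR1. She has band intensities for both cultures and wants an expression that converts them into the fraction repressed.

Once old mRNA clears, retained spliced RNA approaches S = p/k, for production rate p and decay constant k. Repression by a fraction r creates a gap of rp/k between cultures. Rapid nuclear exosome degradation makes k large, sinking both bands and their gap into background.

Therefore, reduce k by using mex67-5 rrp6Δ. Harvest after old mRNA clears, while empty-vector signal remains ample, and calculate r = 1 − S(construct)/S(empty vector), normalised to SCR1.

Labs report mixed results, so verify that the deletion restores your control band and overexpression lowers it.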